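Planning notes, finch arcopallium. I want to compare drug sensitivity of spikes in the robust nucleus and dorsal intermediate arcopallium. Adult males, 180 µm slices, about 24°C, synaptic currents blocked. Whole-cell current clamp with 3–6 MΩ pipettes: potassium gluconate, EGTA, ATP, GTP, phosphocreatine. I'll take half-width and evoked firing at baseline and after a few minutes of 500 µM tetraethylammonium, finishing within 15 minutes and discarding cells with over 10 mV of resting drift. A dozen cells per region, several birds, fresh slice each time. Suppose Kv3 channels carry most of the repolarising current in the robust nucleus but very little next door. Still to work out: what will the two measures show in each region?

At 500 µM, tetraethylammonium should block well over half of the Kv3 current. These channels open quickly near the spike peak and close quickly afterwards, which keeps spikes brief and lets sodium channels recover in time for the next one. The effect of block should therefore scale with how much each cell relies on Kv3.

Drug always follows baseline, so could dialysis or deterioration produce the same changes? Recordings last under 15 minutes, the internal solution contains ATP, GTP and phosphocreatine, and drifting cells are discarded. Any rundown over that period should be slight beside the loss of most of a cell's main repolarising current. Both regions also share the same solution and timing, so rundown is an unlikely source of a large effect confined to one. It does not alter the prediction.

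In the robust nucleus, spikes should start narrow and broaden markedly, perhaps 1.5- to 2-fold as a rough estimate. Evoked firing should fall, most clearly with strong current steps, where slower repolarisation and a shallower afterhyperpolarisation leave more sodium channels inactivated. In the dorsal intermediate arcopallium, spikes should start broader and widen only slightly, with little change in evoked firing. Both measures should show much greater drug sensitivity in the robust nucleus.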